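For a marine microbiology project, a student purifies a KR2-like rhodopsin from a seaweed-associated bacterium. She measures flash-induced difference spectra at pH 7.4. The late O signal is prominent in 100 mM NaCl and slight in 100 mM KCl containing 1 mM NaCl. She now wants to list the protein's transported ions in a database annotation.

**Question 1. Why is it premature to assign the slight signal to sodium?**

Potassium is also a candidate. KR2 pumps it weakly, and around 100 mM can yield visible O under neutral conditions where 1 mM sodium yields scarcely any. Her two buffers cannot separate these contributions.

**Question 2. Which additional measurement helps most?**

She should record in 1 mM NaCl plus 100 mM N-methyl-D-glucamine chloride, whose cation is not transported. With pH, ionic strength, protein concentration and flash energy matched, the KCl signal minus this baseline estimates potassium's contribution. Not every laboratory finds the same behaviour, so she should check her protein by raising potassium stepwise while holding sodium and total salt steady.

**Question 3. If O disappears in the new buffer, may she annotate proton pumping?**

She may not, because O amplitude can rise or fall without a corresponding change in transport. She needs voltage-clamp recordings with each cation supplied intracellularly, followed by a low-sodium series spanning intracellular pH 6 to 9. A known proton pump should serve as her positive control.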